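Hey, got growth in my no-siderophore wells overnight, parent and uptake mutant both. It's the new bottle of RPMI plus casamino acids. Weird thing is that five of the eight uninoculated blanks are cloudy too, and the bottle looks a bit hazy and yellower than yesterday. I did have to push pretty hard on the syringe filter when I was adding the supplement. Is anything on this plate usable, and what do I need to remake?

That bottle is almost certainly contaminated, and I wouldn't use any of the plate as data. Cloudy blanks plus hazy, yellowing medium point to microbes growing and making acid. The three clear blanks may simply be lagging, and a contaminant can supply siderophores or compete for iron, so even normal-looking wells are suspect. It also gives you no reason to doubt your strains.

The filter is the likeliest cause, since forcing a clogged one can rupture the membrane or its seal. A contaminated supplement stock or a handling slip is also possible. For a quick confirmation, look at a drop from the bottle under phase contrast, and plate 100 µL each of the medium, supplement stock and any unsupplemented RPMI on rich agar. Don't wait for those results to start over:

- Discard the plate and the mixed medium. Refiltering won't remove what the contaminant has secreted.
- Make fresh casamino acids from powder and use an unopened bottle of RPMI.
- Replace anything made with that medium or entered with the same pipette, including siderophore dilutions.
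- Restreak both strains from the freezer if their starters or washes used that bottle.

This time, dissolve the casamino acids fully, and spin out any particles or Chelex beads before filtering. Use a 0.22 µm PES vacuum unit, or change syringe filters as soon as resistance builds. Small syringes generate much more pressure, so use one of 10 mL or larger.

Split the new medium into single-use plastic tubes and incubate one overnight at your assay temperature while the starters grow. Put a little into rich broth as well, because low-iron medium can hide contaminants. If both stay clear, rerun with blanks and iron-supplemented controls. If the blanks are then clean but both strains still grow without siderophore, look at iron in the new medium or carried over with the inoculum.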